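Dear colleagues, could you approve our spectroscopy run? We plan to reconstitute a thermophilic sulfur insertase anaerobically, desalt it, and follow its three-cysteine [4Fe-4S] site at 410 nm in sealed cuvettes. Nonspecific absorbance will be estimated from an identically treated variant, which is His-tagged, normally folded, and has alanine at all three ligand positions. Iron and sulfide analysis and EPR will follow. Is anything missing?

Thanks for the details. We always pause when a mutant supplies the background, since a partly functional one makes it read high. A peptide-presenting protein with one altered contact, for instance, can still trigger T cells, probably because they respond even to impaired binding.

The equivalent trouble here needs surviving ligands. With just one cysteine replaced, reconstitution can lift absorbance from about half of wild type to nearly normal, probably by refilling the site, and subtraction would erase real cluster signal.

Your variant has none of the three left, which makes it the appropriate protein for estimating nonspecific absorbance. Please bring both samples at matched concentrations, and we will run them as proposed.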